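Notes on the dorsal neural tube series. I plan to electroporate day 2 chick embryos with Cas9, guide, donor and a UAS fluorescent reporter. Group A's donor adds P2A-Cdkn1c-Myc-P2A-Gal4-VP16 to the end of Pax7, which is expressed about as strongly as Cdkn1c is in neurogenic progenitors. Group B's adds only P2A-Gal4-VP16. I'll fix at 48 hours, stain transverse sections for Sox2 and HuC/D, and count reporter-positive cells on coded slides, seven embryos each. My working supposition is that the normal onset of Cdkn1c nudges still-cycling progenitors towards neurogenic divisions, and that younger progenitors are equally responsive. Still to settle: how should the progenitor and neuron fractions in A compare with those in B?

Group A should have a lower fraction of Sox2-positive progenitors and a higher fraction of HuC/D-positive neurons among its reporter-positive cells than group B. I expect a partial shift, with plenty of progenitors remaining.

Pax7 is already active in dorsal progenitors that would not yet have switched on Cdkn1c, so the knock-in brings that onset forward. If these younger cells are equally responsive, some divisions that would have produced two progenitors will produce one or two neurons. Forty-eight hours allows for editing and expression, followed by roughly two cell cycles, which is enough for the earliest extra neurons to acquire HuC/D. The reporter should persist long enough to mark them after Pax7 turns off.

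Could I simply be forcing cells out of the cycle with too much Cdkn1c? That would need levels well above those of neurogenic progenitors, as a strong promoter on a multicopy plasmid might give. Here the coding sequence depends on the endogenous Pax7 locus, with at most two copies per genome, and P2A yields about one Cdkn1c molecule per Pax7 molecule translated. Since the two genes are expressed at similar strength, the added dose should be near the normal progenitor range. Even once the cell's own Cdkn1c comes on, the total should be only roughly doubled, in cells already heading towards neurogenesis. Gal4 amplifies the fluorescent reporter alone, so bright cells do not imply abundant Cdkn1c. Forced exit through gross overexpression is therefore unlikely.

Both groups share the electroporation, the editing of Pax7 and the Gal4-VP16, so the difference can be attributed to the added Cdkn1c. I'll compare fractions with each embryo as one replicate, expecting earlier Cdkn1c to have moved group A towards neurons at the expense of progenitors.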